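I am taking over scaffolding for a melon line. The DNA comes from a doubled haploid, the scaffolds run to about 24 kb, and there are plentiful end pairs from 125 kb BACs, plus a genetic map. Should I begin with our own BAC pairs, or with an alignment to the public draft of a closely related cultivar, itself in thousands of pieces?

Heterozygosity would normally be my first worry, but a doubled haploid removes it.

What bothers me is ordering short things with long tethers. Each tether bypasses whatever lies between its ends, so neighbors can wind up in rival chains that count each other as blank space. Mine would span five scaffolds or so. In rice that bloats the assembly even with plentiful ends, and I suspect melon would also come out too long and locally disordered.

So I will begin with the draft, to get the middle-distance joins that the BACs cannot reliably give. Its many breaks should mostly miss ours. I will join scaffolds that unique anchors put side by side on one of its pieces, demanding two lines of support and taking only order, orientation and rough gaps. Our bases stay ours. The BACs go in afterward. Since I am extrapolating from rice, I will check collinearity against our map and total span against the expected genome size.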